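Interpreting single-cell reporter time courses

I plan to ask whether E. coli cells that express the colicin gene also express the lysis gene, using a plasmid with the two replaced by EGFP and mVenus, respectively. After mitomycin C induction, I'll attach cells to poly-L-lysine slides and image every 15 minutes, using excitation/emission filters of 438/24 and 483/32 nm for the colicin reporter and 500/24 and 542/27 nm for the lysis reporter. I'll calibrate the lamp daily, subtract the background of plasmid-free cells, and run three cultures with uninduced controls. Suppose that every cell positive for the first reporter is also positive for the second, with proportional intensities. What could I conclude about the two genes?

I'll follow the signal from the DNA onward. Mitomycin C triggers the SOS response, and colicin and lysis genes usually share a promoter, often with a terminator between them. Co-expression is plausible, but some transcripts may stop before the lysis reporter. Each protein then has to mature, which could shift the timing by minutes to tens of minutes but would hardly manufacture proportionality.

Next comes the light. EGFP absorbs maximally near 488 nm and emits near 507 nm, with a long tail. My first channel excites at 426–450 nm and collects at 467–499 nm, which suits a cyan protein. It excites EGFP weakly and catches only the blue edge of its emission, leaving most behind. It sees almost no mVenus.

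Where else can EGFP's light go? My second channel excites at 488–512 nm, starting right at EGFP's peak, and collects at about 528–556 nm, which holds roughly a fifth to a quarter of its emission. For comparable illumination and exposure, EGFP should actually look brighter in the lysis channel than in its own, probably severalfold. Leakage would only need to clear background to create a double positive, and this is ample. Any cell with enough EGFP to register in the first channel should register in the second, at a fixed ratio, even without mVenus.

Nothing downstream removes that contribution. Lamp calibration corrects illumination, plasmid-free cells correct autofluorescence, and uninduced cells mostly lack both proteins.

So I could conclude that the colicin reporter is expressed, but not that the lysis gene is expressed with it, because EGFP alone predicts my result. I would replace EGFP with a cyan protein such as mTurquoise2, which fits these filters, and image strains carrying each reporter alone at identical settings. Only mVenus signal exceeding the measured bleed-through would count as evidence of co-expression.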